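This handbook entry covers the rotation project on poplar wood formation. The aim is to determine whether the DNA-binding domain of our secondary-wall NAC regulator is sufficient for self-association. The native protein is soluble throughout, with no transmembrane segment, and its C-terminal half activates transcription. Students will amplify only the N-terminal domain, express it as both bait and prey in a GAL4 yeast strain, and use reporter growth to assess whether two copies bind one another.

1. Check the protein's architecture before choosing primers. Truncation needs extra thought when it removes a C-terminal membrane anchor. In lettuce LsNAC069, such a cut eliminates interactions that the intact protein makes, and other anchored proteins are potentially vulnerable. Those projects should compare a full-length prey with an anchor deletion. Our poplar regulator has no such segment, and the question concerns one domain, so ordinary domain cloning is appropriate.

2. Set the boundaries from a family alignment. Retain the native N-terminus and all five conserved NAC subdomains, and end in the linker that follows. Cutting into the fold could produce a negative for purely structural reasons.

3. Insert the same fragment downstream of the GAL4 DNA-binding domain and, separately, the activation domain. Add a stop codon and sequence both plasmids, since an out-of-frame insert would invalidate the test.

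4. Transform the bait with empty prey vector first. Omitting the C-terminal half usually reduces self-activation, but the background must be low before growth can be attributed to binding.

5. Transform the test pair along with the remaining controls. These are the prey with empty bait vector, each fusion with an unrelated protein, and a known interacting pair. They reveal nonspecific signals and faulty plates.

6. Spot matched dilutions from three colonies on plasmid-selection medium and on media also lacking histidine or adenine. Incubate at 30 °C for three to five days. The first plate checks loading, and the others test two separate reporters.

7. Blot for both fusions, because absence of growth says nothing about binding if either protein is missing.

8. Record reproducible growth on both selections, with clean controls, as evidence that the domain self-associates. Report a negative as no association detected for this domain in yeast.

For this project, proceed with the two N-terminal domain constructs alone.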